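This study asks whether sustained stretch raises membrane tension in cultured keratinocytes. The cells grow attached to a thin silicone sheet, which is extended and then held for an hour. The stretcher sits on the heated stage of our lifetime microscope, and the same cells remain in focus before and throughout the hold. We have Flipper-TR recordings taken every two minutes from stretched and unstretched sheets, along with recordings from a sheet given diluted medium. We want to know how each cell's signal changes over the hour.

We will analyze the live recordings in the standard way. Timing becomes a problem when cells relax before they can be imaged, as when they must be collected from a device and allowed to settle. In that case, staining them alive and fixing them while still perturbed can preserve a lifetime difference. Here the cells are measured while the stretch is applied, so no transfer delay exists. Fixation would also prevent us from following individual cells.

For each cell and time point, we will select the plasma membrane and fit its decay with two exponentials. We will report the lifetime of the component carrying most photons, normally the longer one, and subtract that cell's value before stretch. Lifetime maps will be inspected for local changes that an average could conceal.

Unstretched sheets will reveal any drift from repeated imaging, and the diluted medium will show whether swelling raises the lifetime as expected. Sheets will serve as the replicates. Since lipid composition also affects the probe, we will describe an increase as consistent with higher tension.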